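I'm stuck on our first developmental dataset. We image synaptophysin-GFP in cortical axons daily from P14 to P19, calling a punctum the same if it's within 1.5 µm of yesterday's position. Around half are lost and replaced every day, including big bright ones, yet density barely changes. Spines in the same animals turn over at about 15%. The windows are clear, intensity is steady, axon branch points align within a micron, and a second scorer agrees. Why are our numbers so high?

My best bet is that you're counting mobile puncta as synapses gained and lost. In young axons, some synaptophysin puncta move, split and merge within minutes. Even big ones can relocate, so a size filter won't fix it. Each move beyond 1.5 µm scores as one loss and one gain, giving high turnover at constant density. Your alignment, second scorer and spine numbers argue against poor imaging or unhealthy cortex.

How much this explains in your axons needs checking. The quickest test is to image a few every 30 seconds for up to 30 minutes, then score the first and last stacks with your usual rule. Little true synapse replacement should happen in that time.

- If apparent turnover shows up and you can see puncta travel, movement is inflating your numbers. Track puncta within the movies, and report the fraction moving, splitting and merging over a fixed time. Keeping only stationary puncta won't rescue daily matching, since they may move between sessions.
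- If puncta hold still throughout, boutons may be drifting slowly, or the axon stretching between branch points. In your existing data, measure positions along the axon and rescore at 1, 1.5, 2 and 3 µm. Compare with shuffled positions, since looser limits also produce chance matches. An excess of gains right beside losses supports drift.
- If neither explains it, the turnover may be real. Your spines mostly contact other axons, so the rates needn't match, and bouton stability varies with axon type. Check whether a few axons account for most of it.

If you have a cell fill, look at the big puncta that vanished. A swelling that remains suggests the vesicles dispersed while the bouton stayed. Otherwise, add a fill in the next cohort, and stain for Bassoon and Homer1 after the last session to see which puncta are synaptic.

For now, use the daily stacks to report net density change per field, which movement within the volume doesn't affect. Don't read a fall in apparent turnover by P19 as less synapse replacement, since puncta also tend to travel less with age.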